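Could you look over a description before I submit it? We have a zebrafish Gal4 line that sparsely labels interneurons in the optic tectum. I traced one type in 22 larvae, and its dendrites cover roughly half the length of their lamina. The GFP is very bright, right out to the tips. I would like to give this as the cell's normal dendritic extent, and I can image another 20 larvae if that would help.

All your larvae share one driver, so any effect it has on growth will recur however many you image. Bright tips cannot show that growth was normal. Evidence for such shortening is thin and comes from flies, so test it here. Check whether familiar cell types are shorter in your line than in others. Then find your interneuron with an independent driver and the same reporter, identifying it by soma and projections. Accept half coverage if it recurs, and use the full extent if that appears. Until then, report it as specific to this line and possibly an underestimate.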